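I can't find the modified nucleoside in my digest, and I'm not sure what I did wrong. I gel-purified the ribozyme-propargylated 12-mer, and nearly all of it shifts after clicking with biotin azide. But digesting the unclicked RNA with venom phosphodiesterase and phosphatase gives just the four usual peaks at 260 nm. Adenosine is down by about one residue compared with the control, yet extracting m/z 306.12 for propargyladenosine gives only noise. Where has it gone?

You probably did nothing wrong, and it is there 10 Da lighter. The click and the missing adenosine both say the labelling worked, so search your existing data for these, in order:

1. The ring has probably opened, especially if your ribozyme targets N3. During gel purification, N3-propargyladenosine adds water and loses a formyl group, leaving a stable, clickable aminoimidazole. Extract 296.135 and look under the guanosine peak, since it can co-elute there and seems to absorb poorly at 260 nm. Also try 324.13 for the hydrated intermediate, though I'd expect little or none. N7 adducts can open too, so these masses don't prove the site. To try to catch 306.12, skip the gel and digest briefly near pH 7.
2. The adduct may have blocked the nuclease, leaving a dinucleotide. Extract 611.16, 612.14, 635.17 or 651.17 for a C, U, A or G neighbour, respectively, and each minus 9.98. Try nuclease P1 first, then more phosphodiesterase.
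3. The base may have come off. Extract 174.08 for propargyladenine, and avoid heat and acid if you find it.
4. A positively charged nucleoside may elute in the void, which is often diverted to waste. Acquire from injection, starting at 0 to 2% organic, or use HILIC.

The most useful next experiment is an intact mass of the purified 12-mer, which I'd expect to be 28 Da above unmodified RNA. That, or +56, means it changed before digestion, while +38 points to the digest or chromatography. If you still find nothing, digest the biotin-clicked RNA, whose adduct should be well retained, and compare full scans with the control.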